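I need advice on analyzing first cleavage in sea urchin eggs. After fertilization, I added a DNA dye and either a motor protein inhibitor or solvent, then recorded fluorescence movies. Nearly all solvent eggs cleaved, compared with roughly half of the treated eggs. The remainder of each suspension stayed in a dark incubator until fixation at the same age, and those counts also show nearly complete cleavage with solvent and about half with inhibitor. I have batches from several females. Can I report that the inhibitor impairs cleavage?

Yes. A difference seen in movies can mislead when a treatment makes cells more easily harmed by imaging, so that they fail only on the microscope. Your incubator samples were never filmed and show a loss of about the same size. The defect therefore does not need imaging to appear, and no additional groups are called for.

Proceed with the ordinary treated-versus-solvent analysis. For each female, calculate the fraction of fertilized eggs that cleaved by your scoring time in each condition, and subtract treated from solvent. Report the mean of these paired differences. Its 95% confidence interval is the mean plus or minus t × s/√k, where s is the standard deviation of the differences, k is the number of females, and t is the critical value for k − 1 degrees of freedom. Females are the replicates because eggs from one animal tend to behave alike.

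Plot each batch, with the fixed counts beside the live ones. Then use the movies to describe where eggs stop, noting that any cleavage times come only from those that succeeded.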